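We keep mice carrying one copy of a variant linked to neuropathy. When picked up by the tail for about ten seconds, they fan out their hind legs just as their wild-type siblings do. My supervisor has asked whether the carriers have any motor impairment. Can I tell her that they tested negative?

Not yet. Mildly impaired carriers can stay spread for a minute or two and then close gradually, while most wild types remain spread for six minutes.

Once you have ethical approval, film carriers and siblings in one continuous six-minute tail suspension each, stopping for distress. Without knowing genotype, measure the angle between the hind legs at 1–2 and 4–5 minutes. Narrower late angles in carriers suggest mild impairment. The timing has little validation across lines, so plot every minute too. A normal result still cannot exclude neuropathy.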